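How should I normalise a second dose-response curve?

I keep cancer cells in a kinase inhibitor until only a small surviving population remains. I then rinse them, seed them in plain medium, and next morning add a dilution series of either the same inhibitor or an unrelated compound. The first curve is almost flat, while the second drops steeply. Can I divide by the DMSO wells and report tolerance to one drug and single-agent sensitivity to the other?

Dividing by DMSO is standard, but it treats those wells as uninhibited, and a kinase can stay off after its inhibitor has left the medium. Adding more then changes little, which exaggerates tolerance. If leftover inhibition hypothetically cut your vehicle signal from 100 to 80, a treated signal of 56 would read as 70%. Your second compound could also be acting as half of a combination. A long rest is no sure fix, because tolerance wears off too.

The essential thing is to measure target activity during the assay.

1. Rinse and seed exactly as before. Collect lysates on days 0, 1, 3, 7 and 15, and whenever you dose or read plates.
2. Blot phosphorylated and total target, including untreated parental cells and survivors maintained on drug. From each phospho/total ratio r, calculate recovery = (r_washout − r_on-drug)/(r_parental − r_on-drug). Values near zero mean continued suppression, and values near one mean recovery. ERK and AKT cannot stand in, as other receptors can reactivate them.
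3. Run curves on parental cells, on-drug survivors, freshly washed survivors and survivors whose target has just recovered. Show change from time-zero counts beside percent of vehicle. Growth-rate correction alone inherits the same doubtful control.
4. Set the duration from a parental pilot. If inhibition falls short of half, extend the assay or report IC30. Corroborate tolerance with caspase activity divided by viability.
5. In recovered cells, retest tolerance and give the second compound with and without the first. Killing on its own supports independence from target inhibition. Losing both tolerance and sensitivity leaves the question open.

Evidence for lingering suppression is narrow, and the size of the bias is unknown, so your blot may well show quick recovery. Until then, write "sensitive in inhibitor-free medium one day after washout" and add that suppression may persist.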